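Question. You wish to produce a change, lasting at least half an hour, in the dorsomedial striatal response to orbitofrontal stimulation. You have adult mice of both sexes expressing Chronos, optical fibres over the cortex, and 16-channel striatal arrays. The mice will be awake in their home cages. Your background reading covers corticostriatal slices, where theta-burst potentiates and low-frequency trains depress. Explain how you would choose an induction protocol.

Model answer. The available knowledge comes from a reduced preparation, but the experiment uses an intact one. Rules linking a stimulus to its outcome may depend on the conditions in which they were found. Choosing straight from the slice literature could therefore overestimate the change by nearly its whole size, and spend the cohort on an inert treatment.

Laboratories report mixed success with such protocols in awake animals. For this pathway, the sparse evidence is that theta-burst and 5 Hz do little, whereas sustained 60 Hz causes strong depression. That cannot be deduced from slice rules, and it needs local confirmation.

I would make five minutes of 60 Hz my leading candidate, and compare it with theta-burst, 15 minutes of 5 Hz, and time-matched controls given only test pulses. All groups would receive 15 ms test pulses at 0.2 Hz for 30 minutes before and after induction. I would express amplitudes as percentages of baseline, average electrodes within each mouse, and choose the protocol by its difference from controls, reported with a confidence interval.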